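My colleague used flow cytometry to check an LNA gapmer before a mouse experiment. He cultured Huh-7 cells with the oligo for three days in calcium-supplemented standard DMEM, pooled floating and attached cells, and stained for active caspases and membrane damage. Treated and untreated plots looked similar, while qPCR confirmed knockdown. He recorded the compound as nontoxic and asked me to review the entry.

The conclusion is premature. Hepatoma cells fed glucose can withstand mitochondrial injury through glycolysis, leaving few dying cells for any cytometer to count. He should repeat the exposure for two to five days in glucose-free medium containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂, where dependence on respiration can reveal much stronger death and caspase staining. He needs a concentration series, matched glucose cultures and untreated cells in each medium. Because validation with gapmers remains limited, known hepatotoxic and tolerated oligos must separate before he trusts a negative.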